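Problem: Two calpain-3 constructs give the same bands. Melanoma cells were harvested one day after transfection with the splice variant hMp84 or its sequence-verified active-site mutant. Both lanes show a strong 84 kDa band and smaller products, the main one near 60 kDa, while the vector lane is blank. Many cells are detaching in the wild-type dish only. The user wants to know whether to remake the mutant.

Keep the construct, because this pattern is expected for hMp84 in melanoma cells. Disabling the active site stops the enzyme from cutting but leaves it open to being cut. The intact mutant familiar from muscle calpain-3 appears only where autolysis dominates.

For each lane, divide fragment signal by fragment plus full-length signal. Equal values point to other proteases, while a partly reduced mutant value suggests that self-cleavage also contributes. Those other enzymes remain unidentified. The difference in detachment suggests that the mutation worked, which you should confirm with a substrate cleavage assay.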